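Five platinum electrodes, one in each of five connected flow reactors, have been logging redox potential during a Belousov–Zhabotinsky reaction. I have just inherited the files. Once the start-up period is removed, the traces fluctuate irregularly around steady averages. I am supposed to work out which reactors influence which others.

These kinetics could make some couplings nonlinear. Partial directed coherence (PDC) might then connect even unrelated reactors, with phase-shuffled surrogates endorsing the mistakes.

So I'll also compute partial mutual information on mixed embedding (PMIME), with lags spanning the transfer times, and keep nonzero links. If PDC gives a much busier, conflicting picture, I'll set all of it aside and favour PMIME. That preference fails if coupling is frequency-specific, and with nonlinearity too I'd have no reliable answer.

Findings elsewhere are uneven, so I'll verify my choice on simulated reactors whose connections I know.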